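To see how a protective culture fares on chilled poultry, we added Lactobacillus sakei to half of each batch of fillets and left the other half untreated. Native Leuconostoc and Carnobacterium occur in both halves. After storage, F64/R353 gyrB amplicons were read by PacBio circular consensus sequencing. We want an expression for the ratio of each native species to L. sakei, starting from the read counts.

Ordinarily one would divide one species' gyrB count by the other's, but that assumes both put the same fraction of their reads into gyrB. They do not, because the primers also amplify parE, to an extent that depends on the species.

Write T for a species' reads from both genes and s for its parE share. Its gyrB count is T(1 − s), which gives:

gyrB-only ratio = (T_native / T_sakei) × (1 − s_native) / (1 − s_sakei).

L. sakei has s near 0.3, whereas these natives lie between about 0.6 and 0.95. For s_native = 0.8, the last factor is 0.2/0.7, so the protective culture looks 3.5 times more dominant than the full counts indicate. Accurate sequencing cannot remove that factor.

To eliminate it, classify reads against both genes and use:

Ratio = (gyrB + parE)_native / (gyrB + parE)_sakei.

For proportions, divide each species' unhalved sum by all reads of both genes. Such sums show little sign of overcounting, though they are only semiquantitative. The bias above is calculated rather than benchmarked, so measure s in your run and verify several ratios by qPCR.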